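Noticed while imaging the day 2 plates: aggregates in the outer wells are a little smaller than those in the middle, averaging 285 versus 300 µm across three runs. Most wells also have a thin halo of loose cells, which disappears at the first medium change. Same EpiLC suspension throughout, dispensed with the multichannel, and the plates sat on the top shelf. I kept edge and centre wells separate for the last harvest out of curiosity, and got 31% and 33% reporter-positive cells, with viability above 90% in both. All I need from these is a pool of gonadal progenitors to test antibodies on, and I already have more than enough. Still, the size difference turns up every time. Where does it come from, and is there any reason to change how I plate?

It's most likely a mild evaporation edge effect, and there's no reason to change how you plate. Outer wells lose more water and see larger temperature swings, which can slow growth slightly. A consistent multichannel bias is possible, but would usually follow particular rows or columns.

The diameter difference is only 5%, your reporter percentages are practically the same, and viability is high. The halo is just cells that didn't join the aggregate, which is normal at day 2.

Pool the edge and centre wells and get on with the antibody tests, where the reporter-negative cells will make a handy internal comparison. If a later experiment needs tightly matched sizes, fill the outer wells with 200 µL of PBS and use the inner 60.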